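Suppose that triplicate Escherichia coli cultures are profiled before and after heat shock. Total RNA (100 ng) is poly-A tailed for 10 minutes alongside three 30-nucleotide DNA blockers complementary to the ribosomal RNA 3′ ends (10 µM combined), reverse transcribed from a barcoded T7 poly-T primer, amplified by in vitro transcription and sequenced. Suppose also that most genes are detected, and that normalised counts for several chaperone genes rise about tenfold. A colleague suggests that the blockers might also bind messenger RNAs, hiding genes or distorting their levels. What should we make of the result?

Let's start with what makes a read: an RNA needs an accessible 3′ end, a poly-A tail and successful copying. A blocker could hide a messenger by pairing at its end, or perhaps hinder copying by binding internally. But we have only three 30-nucleotide sequences, so long, stable matches should be rare, even at 10 µM. Detecting most genes also argues against widespread masking.

Now suppose the chaperones were not induced at all. The same blockers meet the same sequences in the same reaction conditions, and they are in large excess in both samples. A transcript captured at half efficiency before heat shock would be captured at half efficiency afterwards, and we would see a ratio near one. To fake this result, blocking would have to relax tenfold on several different chaperone messages only in the heated samples. We have no plausible mechanism for that, whereas sigma-32 activation readily explains the rise.

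We should read this as genuine heat-shock induction, about tenfold relative to the normalised transcript pool. Off-target binding might affect the odd gene, which we could check by searching for blocker matches, but it doesn't undermine the chaperone result.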